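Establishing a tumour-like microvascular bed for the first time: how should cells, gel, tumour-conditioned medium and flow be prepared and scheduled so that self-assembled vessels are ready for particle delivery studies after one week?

I would grow HUVECs with lung fibroblasts in fibrin, add one-third tumour-conditioned medium from day 2, and start gentle flow once lumens open. These settings suit a three-channel chip.

1. Prepare the conditioned medium beforehand. Give tumour cells at 70 to 80% confluence endothelial medium for 24 hours, then spin, filter at 0.22 µm and freeze aliquots of one pooled batch at −80 °C.

2. On day 0, suspend HUVECs (passage 3 to 5) and fibroblasts in cold thrombin solution and mix 1:1 with fibrinogen. Aim for final concentrations of 6 million HUVECs, 1 million fibroblasts, 3 mg fibrinogen and 2 U thrombin per mL. Mix for one chip at a time and load immediately, since it sets quickly.

3. Let the gel set for 15 minutes in a humid box at 37 °C, then add EGM-2MV and change it daily. After 24 hours, omit supplemental VEGF and FGF, including from controls and the medium you condition, which may help vessels stabilise.

4. From day 2, feed one part conditioned medium to two parts fresh, keeping the remaining supplements at full strength. At half or more, vessels can keep sprouting and swelling until perfusion becomes unreliable.

5. On day 3, line the side channels with HUVECs at 1 to 2 million per mL to help vessels open into them.

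6. From day 4 or 5, use a rocker or a reservoir height difference of 5 to 10 mm. Levels equalise quickly, so choose a pump if you need sustained, one-way shear.

7. On day 6, check a spare chip with fluorescent 70 kDa dextran, which should cross through the lumens. Run particles on day 7 at matched pressure heads.

Tumour lines differ in potency, so compare 0, 20 and 33% conditioned medium on your first run, with at least three chips each. Keep the strongest dose that gives tortuous but reliably perfused vessels, even if more would raise tumour-associated markers further. Networks can also open with continued VEGF and FGF, so pilot both schedules, especially if controls perfuse poorly. If the gel thins, add aprotinin at about 100 KIU/mL.

Move the fibroblasts to a separate gel channel if contraction is troublesome, or embed tumour spheroids if you also need to measure uptake by cancer cells.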